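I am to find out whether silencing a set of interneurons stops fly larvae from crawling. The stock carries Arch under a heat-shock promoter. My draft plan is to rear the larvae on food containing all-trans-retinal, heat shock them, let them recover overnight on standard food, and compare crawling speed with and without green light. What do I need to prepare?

Most people would make retinal food for rearing only, but that risks a false negative. Heat-shock Arch worms taken off retinal within three hours of induction show no light-induced paralysis, while roughly nine in ten respond if feeding continues. Worms are best tested at 12–24 hours, with any withdrawal delayed until 24. Larvae may keep different time, so I will split one induced batch among continuous retinal, none and my draft schedule, and score them together. Unless the draft matches continuous feeding, my larvae stay on retinal until filming.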